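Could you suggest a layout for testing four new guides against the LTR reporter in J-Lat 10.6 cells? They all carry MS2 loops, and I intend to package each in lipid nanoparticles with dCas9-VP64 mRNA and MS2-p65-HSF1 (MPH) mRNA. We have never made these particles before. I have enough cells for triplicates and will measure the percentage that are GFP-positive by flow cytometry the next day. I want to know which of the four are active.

Most people would combine equal masses of the three RNAs and look for more GFP than in untreated cells. That could pass all four guides even if some do nothing, because excess MPH can activate this reporter with no targeting guide. How much signal it contributes is unsettled, so you need to measure the background in your own run.

Make your first particles at 0.8 : 0.00625 : 1 by mass, which means 8 µg of dCas9-VP64 mRNA and 62.5 ng of MPH mRNA for every 10 µg of guide. Make a fifth, identical preparation with a scrambled MS2-loop guide. Give all five at the same dose, next to untreated triplicates.

If the scrambled wells are greener than the untreated ones, cut MPH before anything else. Package the RNAs individually, dilute just the MPH, and compare targeting and scrambled guides at each level. Then co-encapsulate at a ratio that retains activation with little background, and titrate the dose.

Score each candidate as its GFP percentage minus the scrambled percentage, and advance those whose margin clearly exceeds the scatter among triplicates.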